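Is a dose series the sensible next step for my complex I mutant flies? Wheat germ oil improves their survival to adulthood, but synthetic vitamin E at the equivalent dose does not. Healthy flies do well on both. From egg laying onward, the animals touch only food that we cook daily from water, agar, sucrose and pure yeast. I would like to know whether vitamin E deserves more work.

**Best answer:** Yes, run the dose series. When a natural source rescues mitochondrial mutants and its purified ingredient fails, a preservative such as nipagin can be hiding the benefit, possibly by adding mitochondrial stress. That requires exposure, and your recipe contains no preservative, so there is nothing to remove.

Confirm that the vitamin stock hasn't oxidized, then test several doses alongside oil and unsupplemented controls in both genotypes, using replicate vials. Measure uptake as well. If the vitamin gets in but never helps, try other oil components and combinations.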